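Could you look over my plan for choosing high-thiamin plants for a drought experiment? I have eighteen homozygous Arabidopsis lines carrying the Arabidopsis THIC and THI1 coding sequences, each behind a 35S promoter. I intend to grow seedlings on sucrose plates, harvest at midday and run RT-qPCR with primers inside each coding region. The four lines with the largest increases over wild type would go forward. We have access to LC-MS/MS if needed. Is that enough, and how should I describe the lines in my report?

Your cutoff could throw away your best material. With these two transgenes together, total THIC and THI1 transcripts can remain close to wild type in seedlings with over ten times the normal free thiamin. The likeliest reason is that native expression drops and cancels out the added transcript. I would proceed as follows.

1. Collect RNA and metabolite samples from the same plates at your midday harvest.

2. Keep your coding-region primers, and add a transgene-specific pair for each gene. This is the change that matters most. Confirm that wild type gives no signal with the new pairs.

3. Scale totals to wild type and transgene signals to a weak confirmed overexpressor. The scales differ, so do not calculate the transgene's share from them.

4. Retain every line expressing both transgenes, however ordinary its totals. Expression does not ensure yield, so all of these need vitamin measurements.

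5. One serviceable preparation is to extract 120 mg of seedlings for 30 minutes at 74°C. Incubate half the extract with 10 U of acid phosphatase at 45°C and half with an equal volume of water at 4°C, both for 24 hours.

6. Quantify thiamin, thiamin monophosphate and thiamin pyrophosphate (TPP) by LC-MS/MS in the untreated half. Their molar sum should match thiamin in the treated half, which gives total B1.

7. Report free thiamin and total B1 separately. Expect roughly triple the normal total at best, and watch for lines where falling TPP cancels the thiamin gain.

If totals come out flat in expressing lines, you can safely write, "The transgenes were expressed without raising total transcript, probably because native expression decreased." Writing that feedback had been demonstrated would go too far. To test for a native decline, assay an untranslated region missing from your constructs and common to all splice variants.

Take forward the four expressing lines with the most free thiamin, and give their total B1 alongside.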